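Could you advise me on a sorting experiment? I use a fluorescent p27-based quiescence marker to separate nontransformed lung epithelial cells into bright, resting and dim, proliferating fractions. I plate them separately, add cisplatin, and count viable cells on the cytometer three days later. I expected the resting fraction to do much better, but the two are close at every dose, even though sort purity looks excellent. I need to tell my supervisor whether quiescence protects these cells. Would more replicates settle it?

Replicates would only sharpen your estimate of how well the sort predicts survival. Cisplatin may push much of your dim fraction into quiescence, leaving you comparing two largely resting cultures. If half switch and become equally protected, expect to lose half the contrast.

1. Stain both fractions for phosphorylated Rb during treatment to gauge switching, since your marker may miss some arrests. If switching is rare, keep your design.

2. Otherwise, add a live CDK2 reporter and film from a day before cisplatin through the endpoint. Cytometer snapshots cannot connect a cell's history to its fate.

3. Plot survival separately for lineages that began quiescent, became quiescent or stayed active, and give their proportions at each dose.

4. Repeat the comparison using cells alive at a set time after most switching, counting only later deaths. Otherwise, early casualties unfairly burden the active class. Exclude signal losses just before death from your switching calls.

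5. Test p21 knockouts, verifying that they cannot rest, against parental cells in cisplatin and vehicle. A drug-specific survival deficit supports protection, though other p21 functions could contribute.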